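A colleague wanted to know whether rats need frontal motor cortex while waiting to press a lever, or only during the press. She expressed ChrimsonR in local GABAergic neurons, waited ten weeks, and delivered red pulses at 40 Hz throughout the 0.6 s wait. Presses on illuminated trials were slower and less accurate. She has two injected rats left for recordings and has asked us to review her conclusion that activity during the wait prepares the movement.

Most people would first try 40 Hz, since it is familiar from channelrhodopsin-2 protocols and seems to fit opsin and GABA-A decay times. However, the circuit can recover far more slowly than those times imply. Her cortex may have stayed suppressed during the press, making an execution deficit look like a preparation deficit. A taper addresses rebound and cannot be assumed to solve this. She should proceed as follows.

1. Record in awake rats with expression time matched to the behavioral group, using an optrode whose fiber ends 200–300 µm above the electrode tip.

2. Begin at 10 Hz with 2 ms pulses of 635 nm light, at 2 mW measured at the patch cable tip. These values rest on limited mouse evidence with strong expression and implanted fibers, so they need checking in rats.

3. Test 5, 10, 20 and 40 Hz about 20 times each. Record about 4 s of baseline, the 0.6 s train and several seconds afterward.

4. For suppressed units, calculate suppression as 1 − (firing rate during the train / baseline rate). Also measure spiking between pulses, rebound and time to regain baseline.

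5. Choose the lowest rate that gives nearly complete suppression, with recovery that is brief relative to the press. This choice matters most. Lower the rate if inhibition lingers, and raise it if spikes return between pulses. If no rate satisfies both conditions, vary power and pulse width.

6. Calibrate any additional region separately. The superior colliculus should start at 20 Hz, and its GABAergic projections may inhibit distant targets. With a shared laser, use the lower rate, report any partial silencing, and match the settings in single-region comparisons.

7. Repeat the behavior, interleaving trials with light in the intertrial interval. These should leave performance unchanged, although that alone cannot exclude spillover into the press.

Until recovery is measured, she cannot assign the deficit to the wait.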